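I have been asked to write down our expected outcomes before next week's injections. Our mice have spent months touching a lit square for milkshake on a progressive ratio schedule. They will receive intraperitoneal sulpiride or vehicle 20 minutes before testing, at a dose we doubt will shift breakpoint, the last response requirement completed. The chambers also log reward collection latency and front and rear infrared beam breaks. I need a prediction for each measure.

The easy answer is to put "no change" in every row, since a dose too weak to affect effort should surely spare walking. But touching the square and fetching milkshake are both rehearsed, cued acts, and these can withstand dopamine blockade that already reduces spontaneous movement. Sulpiride enters the brain poorly, so a short delay could give just that marginal exposure.

I will therefore predict steady breakpoint and latency, but lower activity at both beams, perhaps by a quarter or so. To check, I will divide each beam's count by session minutes, since mice quit at different times, and compare each mouse with its own vehicle sessions from this experiment. If only those rates drop, I will call the drug active and pilot a 40-minute delay before requesting a higher dose.

The evidence for this ordering is thin, and practice is only a plausible explanation for it, so I hold the size loosely. Nor would quieter mice prove that the drug acted in the brain.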